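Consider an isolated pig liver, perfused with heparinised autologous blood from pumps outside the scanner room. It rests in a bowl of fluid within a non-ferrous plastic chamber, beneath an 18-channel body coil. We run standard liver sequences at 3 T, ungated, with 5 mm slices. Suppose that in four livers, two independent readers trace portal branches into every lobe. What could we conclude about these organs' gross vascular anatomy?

The obvious reading is that all four livers have a portal tree whose main branches reach every lobe. To undo that, something in our arrangement would have to create convincing branches where none exist, or blur the images so much that both readers followed the wrong vessels.

We might first wonder about the lack of gating. In a living animal, breathing moves the liver by more than a slice thickness, and the heartbeat disturbs its left side. Our organ has neither a diaphragm nor a heart beside it. It lies still in its bowl, and any pulsation from the pumps should be slight compared with the width of a lobar vein, so gating would have almost nothing to correct. The plastic chamber causes little distortion, and the pumps are outside the room.

The 5 mm slices will blur the smallest vessels into the surrounding tissue. Lobar portal branches, however, are roughly several millimetres to a centimetre across and run for centimetres, so we can follow them through successive slices. Their continuity with the main portal vein distinguishes them from hepatic veins. Blurring would also tend to hide a branch, whereas both readers found one in every lobe.

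The straightforward reading holds. In these four livers, the gross portal anatomy is preserved to the lobar level, and standard ungated sequences are adequate to show it.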